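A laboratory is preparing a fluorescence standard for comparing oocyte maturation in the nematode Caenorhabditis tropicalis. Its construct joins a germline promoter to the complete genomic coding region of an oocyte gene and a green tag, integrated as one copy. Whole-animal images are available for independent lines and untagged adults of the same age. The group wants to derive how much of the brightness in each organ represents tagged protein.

Allow a transgene term in every organ, including those the promoter is not supposed to reach. Transcription responds to the whole construct, and native introns can contain enhancers. In C. elegans, germline constructs can show intestinal expression, possibly through intronic GATA-factor sites. Whether this happens here must be measured.

Each intron position matches a site with probability p, set by base composition. Two strands of total intron length L therefore give about 2Lp chance matches. A scan can thus nominate the intestine but cannot establish expression.

Measured gut intensity is I = B + A + T, where B is instrument background, A is autofluorescence and T is tag fluorescence. Calling all gut light autofluorescence simply assumes T = 0. Identically imaged, age-matched untagged animals supply C = B + A, so T is estimated by I − mean(C).

Use exposures that reveal dim organs, and judge T against the spread of C. A channel-specific excess recurring across insertions is probably real. Because protein can be imported, look for transgene RNA in the gut before attributing T to local transcription.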